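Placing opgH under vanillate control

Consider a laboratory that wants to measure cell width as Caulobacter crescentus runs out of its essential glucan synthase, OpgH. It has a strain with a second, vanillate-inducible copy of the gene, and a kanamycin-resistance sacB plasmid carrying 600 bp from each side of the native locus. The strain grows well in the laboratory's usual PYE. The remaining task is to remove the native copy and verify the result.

Carry out the entire construction in M2G minimal medium with 0.5 mM vanillate. In PYE, the deletion may almost never be recovered, despite the even split that matched arms predict. The completed strain grows like wild type in PYE with inducer, but tolerating steady growth is different from surviving transformation and selection.

First, make the medium. M2G contains 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 10 µM FeSO4-EDTA and 0.3% glucose, normally with 0.5 mM CaCl2. For plates, add these to agar (1.5% final) that has been autoclaved in water and cooled.

Second, transform, recover, select integrants on kanamycin, grow them out without antibiotic, counterselect on sucrose and patch. Every one of these operations takes place in M2G with vanillate, since the sensitive one has not been identified. Incubate at 30°C, initially budgeting three to five days per plating.

Third, genotype roughly 24 sucrose-resistant, kanamycin-sensitive isolates using primers external to the arms. For deletion frequency f, n independent isolates will all be negative with probability (1−f)^n. An empty screen of 24 therefore suggests a frequency below about 12%, and calls for checking the medium and complementing copy before any further screening.

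Fourth, demonstrate vanillate dependence with spot dilutions and microscopy. Shape should be normal with inducer. After washout, expect swelling near the stalked pole at around five hours in PYE and later in M2G.

Finally, propagate the strain in either medium with vanillate, and resume M2G whenever adding a reporter or another allele. Neither M2G nor plates with 20 mM NaCl or 2.5% sucrose remove the need for inducer.

This advice rests on qualitative evidence. Periplasmic glucans protect the envelope at low osmolarity, which may explain the trouble with PYE, but the media differ in other ways too. A laboratory can check the medium effect by running both builds together.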